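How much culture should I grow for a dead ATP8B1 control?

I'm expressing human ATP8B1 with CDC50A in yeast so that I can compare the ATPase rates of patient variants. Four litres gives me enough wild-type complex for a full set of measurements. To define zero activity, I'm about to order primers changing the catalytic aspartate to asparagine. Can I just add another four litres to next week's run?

Order a second primer pair first, changing the glutamate of the actuator domain's dephosphorylation motif to glutamine. That is the better bet for your baseline.

Asp-to-Asn looks mild, but it can cost you most of your protein, partner included. Yeast Drs2p with D560N expresses very poorly, as does the accompanying Cdc50p. Its glutamate mutant, E342Q, is inactive with a normal yield. This is qualitative evidence from a single flippase, so check how ATP8B1 behaves.

Grow both mutants and wild type at small scale, and probe equal membrane protein for each subunit. Then purify, and run eluate from equal culture volumes next to serial dilutions of wild type. Your answer is 4 litres divided by r, where r is mutant yield per litre over wild-type yield per litre. If r were 0.1, you would need 40 litres.

Concentrating a weak prep is a poor fix, since it could raise contaminating ATPase activity by roughly 1/r. Instead, choose the mutant that yields well, and score every variant by the difference between rates with and without activating lipid.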